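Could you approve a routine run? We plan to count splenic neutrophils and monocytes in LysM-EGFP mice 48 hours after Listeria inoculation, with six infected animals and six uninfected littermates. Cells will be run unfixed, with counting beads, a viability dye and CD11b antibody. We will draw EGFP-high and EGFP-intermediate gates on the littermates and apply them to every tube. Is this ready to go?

The usual worry with EGFP is losing fluorescence to fixative, but your cells are unfixed, so that doesn't arise.

My concern is that you learn an identification rule in one condition and apply it in another. A signature is exclusive only among the cases examined, and elsewhere different populations may share it. Bacterial typing has a logically similar problem: some Listeria strains have gained or lost marker genes, so the standard PCR gives them another serotype's bands, however often it is repeated.

Your signature is lysozyme promoter activity, which can vary with activation and maturity. Monocytes that brighten would inflate your neutrophil count, whereas dimmer, newly recruited neutrophils would shrink it. Six mice could agree closely and all be misclassified.

In fact, once Listeria infection is established in the spleen, these two cell types are about equally bright, so the panel needs changing. Add Ly6G and Ly6C. Within the CD11b-positive gate, count Ly6G-positive, Ly6C-intermediate cells as neutrophils and Ly6G-negative, Ly6C-high cells as inflammatory monocytes, without consulting EGFP. Then, at identical settings, divide the neutrophil EGFP median by the monocyte median for each mouse. Expect a severalfold ratio in the littermates and something approaching one after infection. Compare each population with its own baseline to learn which moved, and take your reported counts from the antibody gates.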